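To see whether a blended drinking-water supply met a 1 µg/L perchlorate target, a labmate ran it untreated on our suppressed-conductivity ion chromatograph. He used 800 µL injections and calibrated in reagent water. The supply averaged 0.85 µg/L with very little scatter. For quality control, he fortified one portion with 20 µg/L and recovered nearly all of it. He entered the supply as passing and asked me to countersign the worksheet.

I would not countersign, because his spike tests the wrong concentration. Perchlorate emerges on the tail of the water's major anions, where a large peak survives fairly well but a small one is distorted and poorly integrated. Even normal drinking water can lose 30–50% of its signal around 1 µg/L, and the shortfall grows with injection volume. Low scatter says nothing about this.

He should measure the supply's anions, fortify a perchlorate-free water of similar composition at 1 µg/L, and inject the same 800 µL. Recovery is that peak area divided by the area of a 1 µg/L reagent-water standard. This check is essential because the effect has not appeared consistently across laboratories.

His estimate then becomes 0.85 divided by recovery. Supposing recovery is 70%, the supply holds about 1.2 µg/L and should be logged as a probable exceedance until matrix-matched calibration or mass spectrometry settles it. For future runs, he should try smaller injections or validated barium/silver/hydrogen cartridge cleanup, aiming for 85–115% recovery at the target.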